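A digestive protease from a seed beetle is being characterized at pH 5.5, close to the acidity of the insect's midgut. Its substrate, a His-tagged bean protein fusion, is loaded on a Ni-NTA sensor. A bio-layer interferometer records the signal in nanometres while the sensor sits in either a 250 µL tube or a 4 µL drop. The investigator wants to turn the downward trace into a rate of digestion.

The signal falls when substrate is cut or detaches intact, and rises when detached substrate returns. Thus

−dS/dt = cleavage + detachment − rebinding.

Acid weakens the tag's grip, making detachment appreciable. In a tube, released protein disperses and little returns, so the slope overstates cleavage by a few percent of the bound signal per minute. A drop is about sixty times smaller, and there the last two terms essentially cancel. Cut fragments lack the tag and cannot return, leaving −dS/dt ≈ cleavage.

The procedure follows from this balance. Load to saturation, then clear excess protein for 60 seconds in a tube, accepting some decline. Move to a fresh buffer drop for 30 seconds so that the transfer shift settles and the trace levels. Replace it with 4 µL of protease, and fit the linear stretch from about 2 to 10 seconds. Subtract only a blank measured in a drop, because tube drift does not carry over.

Rebinding is the likely explanation rather than a proven one, and evidence for the stability is limited. Check that buffer and inactive enzyme stay flat throughout your measurement, keeping drops under about five minutes.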